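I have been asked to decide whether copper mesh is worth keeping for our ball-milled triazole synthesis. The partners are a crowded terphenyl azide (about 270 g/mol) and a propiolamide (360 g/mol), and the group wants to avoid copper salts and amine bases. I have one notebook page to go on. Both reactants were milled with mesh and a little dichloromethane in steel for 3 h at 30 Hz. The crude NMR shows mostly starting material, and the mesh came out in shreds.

That page can't settle it, because the run was short and had no sodium ascorbate. I see why nobody added a reductant, since the metal has to be oxidized to reach Cu(I). Yet with bulky partners, one equivalent can roughly triple the early yield, and going on to 8 h can double it again. It may free Cu(I) from surface oxides and keep it reduced, though that is unproven. Here is my plan.

1. I'll check the azide's thermal and impact stability and remove any residual sodium azide, which forms explosive products with copper or dichloromethane.
2. I'll rinse the mesh with 1 M HCl, water and acetone, dry it, and cut 5 mm squares.
3. I'll load a 1.5 mL steel jar with five 3 mm balls, 9 mg of alkyne (0.025 mmol), 10 mg of azide (1.5 equiv), 5 mg of sodium ascorbate (1.0 equiv) and 72 mg of mesh, eight times the alkyne's mass. Control jars get no ascorbate.
4. I'll add dichloromethane at 0.23 µL per milligram of solids, counting the mesh, so 96 mg needs 22 µL.
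5. I'll mill at 30 Hz and measure conversion at 3, 6 and 8 h by NMR against an internal standard, continuing while it rises.
6. I'll rinse out with dichloromethane, wash with 1 M HCl, water and brine, and chromatograph.

I also want to see the mesh under magnification. Etching is a qualitative sign of activation, whereas shredding only tells me that the balls hit it. If anyone wants a comparison with a copper salt, I'll make it at equal milling times.

The evidence behind this is thin and the copper loading isn't optimized, so I won't promise a yield. My verdict waits for the paired jars at 8 h.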